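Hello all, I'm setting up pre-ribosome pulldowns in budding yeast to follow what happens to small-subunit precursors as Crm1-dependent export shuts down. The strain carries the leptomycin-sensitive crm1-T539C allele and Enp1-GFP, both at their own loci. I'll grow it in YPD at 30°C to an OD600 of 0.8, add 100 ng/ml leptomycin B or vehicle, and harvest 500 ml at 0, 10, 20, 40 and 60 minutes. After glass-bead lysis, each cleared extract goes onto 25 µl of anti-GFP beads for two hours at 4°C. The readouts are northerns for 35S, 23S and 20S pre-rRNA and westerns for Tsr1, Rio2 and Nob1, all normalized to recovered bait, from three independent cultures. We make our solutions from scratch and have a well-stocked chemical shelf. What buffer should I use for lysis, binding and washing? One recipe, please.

Let's start with what happens when the cells break. Leptomycin binds the sensitized Crm1 covalently, and export ends at lysis anyway, so we don't need drug in the buffer. Treatment should shift Enp1 particles toward the nucleus, which would matter if we extracted only cytoplasm. Glass beads break nuclei too, however, and moderate salt with mild detergent releases both 90S and pre-40S particles.

Next we clear the extract. Stalled particles might sediment with nuclear debris, and normalizing to bait would not correct a selective loss. That is only a possibility, so it earns a check. It doesn't justify high salt, which could strip the factors we want to measure.

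The particles then spend two hours on beads. Could they fall apart? Magnesium stabilizes folded rRNA, so we include it and leave out EDTA. Could Nob1 turn our 20S into 18S? Efficient cleavage requires late maturation steps, and in extracts it is favoured by manganese, added nucleotides and warmth, none of which we supply. Ordinary degradation is more plausible because we have broken the vacuoles, but cold and routine inhibitors address that. Finally, the washes could remove Rio2 or Tsr1 if we raised the stringency, so we keep the composition constant.

Nothing here calls for an unusual buffer, and we can be fairly confident in a conventional one. For lysis, binding and washing, we use ice-cold, RNase-free 50 mM Tris-HCl (pH 7.5 at 4°C), 100 mM NaCl, 5 mM MgCl2 and 0.1% NP-40, freshly supplemented with 1 mM DTT, 1 mM PMSF, 1× EDTA-free protease inhibitors and 40 U/ml RNase inhibitor. With the first culture, we compare pellet and supernatant for Enp1 and pre-rRNA at 0 and 60 minutes to confirm that treatment has not changed extraction.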